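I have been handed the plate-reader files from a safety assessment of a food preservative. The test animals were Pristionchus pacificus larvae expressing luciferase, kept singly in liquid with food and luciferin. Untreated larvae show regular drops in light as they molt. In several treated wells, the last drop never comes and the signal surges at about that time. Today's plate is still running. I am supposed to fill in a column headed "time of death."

I can't enter the surges as deaths yet. In C. elegans, a surge standing in for a molting drop can mean that the pharyngeal lining failed to shed, without rupture or immediate death. That evidence is narrow and comes from another species, so I need to look for myself. I'll pull larvae from today's surging wells and from treated wells with ordinary traces, then check under the microscope for cuticle caught at the mouth, vulval rupture and movement. Dosing fresh larvae on agar wouldn't settle it, since the trouble might require liquid culture.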